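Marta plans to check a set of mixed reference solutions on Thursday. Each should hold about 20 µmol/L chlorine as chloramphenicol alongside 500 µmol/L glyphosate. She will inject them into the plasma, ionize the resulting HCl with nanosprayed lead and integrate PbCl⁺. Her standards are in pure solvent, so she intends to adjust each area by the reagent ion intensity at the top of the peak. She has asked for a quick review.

Marta should drop that adjustment. This much glyphosate takes nearly a third off the reagent ions at the apex but only about a tenth off the PbCl⁺ area, so she would report roughly 30% too much chlorine. Her correction should come from chlorine itself, a workable route, though not proven more accurate. She should inject solvent and mixture, each with and without 20 µmol/L extra chlorine, then divide the area gained in the mixture by that gained in solvent. If the ratio departs from one beyond her tolerance, she should use standard addition, subtracting the reagent blank.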